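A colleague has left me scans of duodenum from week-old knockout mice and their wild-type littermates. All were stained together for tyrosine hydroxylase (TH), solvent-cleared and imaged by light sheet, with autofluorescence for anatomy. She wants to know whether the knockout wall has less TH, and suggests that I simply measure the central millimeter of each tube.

These images come from delicate tubes that were cut from their mesentery and moved through many solutions. Along the way, the muscle coat can slip off with the myenteric plexus, leaving hardly a visible trace. Severed nerve bundles can also stay stuck outside. Her central millimeter could thus be dim from damage or bright from a stray nerve, whatever the genotype.

I'll start by coding the files and modeling each full tube's surfaces in 3D from both channels. Viewing every side should reveal where muscle ends, and slices can settle ambiguous spots. Only stretches with complete myenteric and submucosal plexuses qualify, however weakly they stain. A tube without any is out.

Keeping TH displayed, I'll trace bundles inward from outside and snip them from the mask, then subtract mucosa and lumen. My readout is total original TH signal per remaining volume.

The case for this is mostly anatomical, so I'll check how far trimming moves the answer and whether one genotype needs more of it. Any claim about fiber density will also require fiber length.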